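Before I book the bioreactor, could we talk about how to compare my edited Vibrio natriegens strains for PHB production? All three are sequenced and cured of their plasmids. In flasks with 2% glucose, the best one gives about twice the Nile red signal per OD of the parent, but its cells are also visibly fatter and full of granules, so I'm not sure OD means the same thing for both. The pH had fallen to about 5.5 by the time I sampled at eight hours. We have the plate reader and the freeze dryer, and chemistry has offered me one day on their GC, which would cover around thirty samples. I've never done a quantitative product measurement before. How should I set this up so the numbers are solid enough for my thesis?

Use the GC to measure PHB as a percentage of dry weight and in grams per litre, and do this in flasks before booking the reactor. You are right to distrust OD, because granules change light scattering. Keep Nile red for screening.

Fix the pH first, since 5.5 is low enough to stall growth and distort the ranking. Try 200 mM MOPS at pH 7.5 in baffled flasks filled to a tenth, dropping to 1% glucose if it still falls below about 6.5. Keep nitrogen identical across strains, and use a Nile red pilot to choose a harvest near the plateau.

Grow the parent and three edited strains from three independent colonies each. Two time points would nearly fill your GC day, so I would take one, leaving room for six standards, blanks, repeat preparations and drift checks. Freeze earlier and later pellets as backups, and keep supernatants for glucose assays so you can calculate yield.

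Pellet 20 mL in preweighed tubes, wash quickly with cold isotonic ammonium formate to remove salt without lysing the cells, and freeze-dry to constant weight. Heat about 10 mg, accurately weighed, with 2 mL chloroform and 2 mL methanol containing 15% sulfuric acid at 100°C for about three hours, with benzoic acid as internal standard. Use PTFE-lined screw-cap tubes in a fume hood. Cool, add 1 mL water, mix, and inject the lower phase. Treat pure PHB standards spanning roughly 0.1 to 8 mg identically. Agree the method with chemistry, rehearse it once to catch leaking caps, and prepare everything before the day.

Report dry weight, PHB content and titre with individual replicates and standard deviations, comparing against the parent by ANOVA with Dunnett's test. Then take the parent and the strain with the best titre into the reactor under pH control.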